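A microbiome researcher would naturally assume that trimming two sequencing libraries to equal size makes them comparable. Yet scores for antibody coating of gut bacteria can still depend on the original depth imbalance, possibly because earlier filtering strips rare variants from shallower libraries.

My imaging reading has a similar pattern. Brain regions with more scattered fibres tend to contain less myelin, so an MRI signal plotted against scatter also carries a density effect and can be misattributed. Each number answers to an uninvited second variable.

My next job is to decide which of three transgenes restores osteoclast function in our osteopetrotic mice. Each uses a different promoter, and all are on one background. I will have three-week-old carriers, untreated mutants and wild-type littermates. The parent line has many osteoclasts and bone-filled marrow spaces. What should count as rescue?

My second variable is osteoclast abundance. Serum CTX, the standard resorption marker, can run about 2.5-fold high when the cells scarcely work, probably because excess bone carries more of them. A useless transgene could therefore look successful.

Those other fields can adjust for a measured covariate. My handy equivalent, serum TRAcP 5b, may be unreliable because the defect could hinder its secretion too. So every transgenic line gets a direct assay. I will use spleen precursors throughout, about six mice per genotype, on bone slices with 25 ng/ml M-CSF and 50 ng/ml RANKL. Rescue will mean that the confidence interval for resorption per osteoclast, relative to wild type, clears a margin I set beforehand.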